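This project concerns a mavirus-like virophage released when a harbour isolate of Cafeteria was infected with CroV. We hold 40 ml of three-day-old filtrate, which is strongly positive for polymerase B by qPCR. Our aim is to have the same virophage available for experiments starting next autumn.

We will bank carrier cells, since freezing reportedly inactivates free particles. After two 0.22 µm filtrations, the virophage will integrate for one week, without CroV, into Cafeteria lacking inducible virophages. We will then clone the cells and cryopreserve qPCR-positive lines. Recovery will consist of CroV induction and one amplification in unmodified host, at multiplicities of at most 0.01 for virophage and 0.1 for CroV. Evidence on storage is thin, so our criterion for success is that a thawed vial yields virophage that multiplies only with CroV.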